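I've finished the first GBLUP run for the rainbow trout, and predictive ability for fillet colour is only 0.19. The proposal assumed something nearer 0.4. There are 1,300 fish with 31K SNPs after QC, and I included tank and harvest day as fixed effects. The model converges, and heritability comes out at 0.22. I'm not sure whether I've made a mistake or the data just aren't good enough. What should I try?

You probably haven't made a mistake. Predictive ability is the correlation with phenotype, and dividing it by the square root of heritability gives breeding value accuracy: 0.19/√0.22 is about 0.41. That is plausible for 1,300 fish and useful for selection. Even perfect breeding values would give a predictive ability of only about 0.47, so check whether the proposal meant accuracy or assumed a higher heritability.

I'd try these in order:

- Validate against phenotypes adjusted for tank and harvest day, since raw values contain variation that breeding values cannot predict. Use fivefold cross-validation repeated 10 to 20 times, and expect sampling uncertainty of roughly ±0.05.
- Tabulate families by tank. If they were reared separately, the tank effect may be absorbing genetic differences, so try fitting it as random.
- Test sex, maturity and body weight, which can all affect pigmentation. Including weight changes the trait to colour at a given size.
- Compare genomic relationships with the pedigree to catch sample swaps, then run pedigree BLUP on the same folds to show what genotyping adds.

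If little changes, run a GWAS and try BayesR if there are strong peaks. Otherwise, keep GBLUP and report both figures. Further money is better spent on more phenotyped relatives of your candidates, or replicate colorimeter readings, than on more SNPs.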